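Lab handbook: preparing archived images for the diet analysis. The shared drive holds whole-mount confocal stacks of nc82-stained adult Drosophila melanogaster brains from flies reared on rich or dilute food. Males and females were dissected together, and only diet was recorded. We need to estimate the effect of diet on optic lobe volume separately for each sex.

1. Study separate, known-sex brains at matching depths, because the differences are visible in raw slices once learned.
2. Sex each stack by its protocerebrum. Males have a larger ring around the mushroom body peduncle, arch above the central complex, lateral junction between them, and pars intercerebralis region. Together these are about 40% larger, allowing nearly perfect calls with good staining.
3. Use antennal glomeruli only as support, because their weaker signal would mix the groups.
4. Confirm your accuracy blind on fresh, known-sex brains, since both diet estimates depend on it.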